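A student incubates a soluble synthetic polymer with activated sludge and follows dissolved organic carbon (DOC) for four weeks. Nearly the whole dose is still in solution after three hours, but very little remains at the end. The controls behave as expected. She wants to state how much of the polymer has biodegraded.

**Does the early sample rule out sorption?**

No. Fragments formed later may stick to sludge or glass, so DOC loss can greatly overstate biodegradation.

**What should she measure?**

She should measure oxygen uptake and DOC in the same sealed bottles with CO₂ traps for 28 days, using 100–500 mg/L solids at 2.5–4 mg per mg test carbon.

**Which result decides?**

Oxygen decides, calculated as 100 × (test uptake − blank uptake)/theoretical oxygen demand. A value below 60% and far below DOC removal suggests that carbon left solution without being mineralized.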